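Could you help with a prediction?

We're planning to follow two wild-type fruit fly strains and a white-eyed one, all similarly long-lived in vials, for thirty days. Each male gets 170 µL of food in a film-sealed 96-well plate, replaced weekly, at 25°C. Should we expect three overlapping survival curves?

Reply

Most people would ask about food running out, but 170 µL is ample for one fly for a week.

What catches my eye is one timetable for three stocks. When tolerances differ, timing alone can create a ranking. In platelet tests, the diluent giving the stronger response in rested blood can apparently give the weaker one in fresh blood, though nobody knows why.

So your curves may well separate. Some wild-type strains die early on weekly changes that a white-eyed strain tolerates, which would look misleadingly like faster ageing.

The likely culprit is water condensing in the wells, rather than food drying. Don't switch to bigger wells, which don't help and may cost you older flies. Replace everyone's plates every 2–3 days, sealing only cooled, surface-dry food. Expect better survival in sensitive strains, but run vials alongside, since full recovery isn't assured.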